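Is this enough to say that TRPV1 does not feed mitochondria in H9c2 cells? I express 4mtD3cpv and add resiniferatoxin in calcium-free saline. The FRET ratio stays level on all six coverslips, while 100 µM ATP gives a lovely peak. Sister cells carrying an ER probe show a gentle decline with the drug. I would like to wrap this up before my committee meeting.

That gentle ER decline suggests a slow leak, which can raise matrix Ca²⁺ too little for 4mtD3cpv. Your ATP peak only proves that it sees bursts. Repeat with the more sensitive mito-R-GECO1 and compare (F − F₀)/F₀ with vehicle, taking F₀ as the background-subtracted baseline. Titrate resiniferatoxin up to 10 µM, since ER-resident TRPV1 may need that much. Capture the first few minutes, because the rise can turn into a fall by half an hour. Evidence for this sensor choice is narrow, so check that matrix alkalinization does not explain any brightening.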